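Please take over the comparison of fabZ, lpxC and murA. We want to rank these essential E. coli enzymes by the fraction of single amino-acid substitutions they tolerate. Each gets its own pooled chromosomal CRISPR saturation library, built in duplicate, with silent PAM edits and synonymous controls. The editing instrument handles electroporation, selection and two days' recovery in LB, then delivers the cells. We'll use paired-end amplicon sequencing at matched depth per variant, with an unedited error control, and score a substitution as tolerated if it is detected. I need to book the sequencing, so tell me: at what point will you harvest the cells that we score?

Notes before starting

The easy harvest is the moment the instrument hands over the cells. But detection is the whole score, so I need to know whether a lethal allele's DNA will have gone by then. A cell that acquires a dead copy of an essential gene still has its inherited enzyme, may divide a few times, and remains a PCR template after it stops. Two days sounds ample, except that dilution depends on doublings, and much of that time could go on recovery from cutting or sitting at saturation. Late edits would hardly be diluted at all.

Would that carryover at least be equal across genes? I can't assume so. Losing MurA tends to lyse growing cells, whereas losing FabZ or LpxC may leave arrested cells that pellet well, and the enzyme reserves differ, with LpxC under active proteolysis. The ranking could partly reflect how the cells die. Matched depth won't fix that, and the unedited control only measures false calls, while these reads would be real. The synonymous controls cover editing efficiency, but say nothing about clearance.

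Growing on has its own cost, because slow but viable mutants get outcompeted. Over ten population doublings, an arrested cell falls about a thousandfold in frequency, while a mutant growing at eighty percent of the normal rate falls only fourfold and should stay detectable. Very sick variants will drop out, which I can accept under a common definition of tolerance. Suppressors, especially given the balance between FabZ and LpxC, should be too rare to rescue many alleles in so short a run.

I'll book sequencing for cells harvested ten doublings after delivery, kept exponential in LB by dilutions that retain ample cells per variant, with doublings matched across all six libraries. My one precaution is to include early stop codons in each library, which should fall to the error floor at harvest. I'm fairly confident in this timing, though less sure how much carryover delivery alone would have left.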